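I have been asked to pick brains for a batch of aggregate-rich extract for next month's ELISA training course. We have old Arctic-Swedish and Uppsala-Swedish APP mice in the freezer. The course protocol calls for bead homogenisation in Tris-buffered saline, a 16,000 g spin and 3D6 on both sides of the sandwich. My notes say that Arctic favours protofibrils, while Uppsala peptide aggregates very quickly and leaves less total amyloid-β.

A hasty choice would discard Uppsala-Swedish on the assumption that its peptide all ends up in the pellet. Its deposits are loose, though, and the beads probably break them into pieces that survive 16,000 g, whereas compact Arctic-Swedish cores mostly sink. It could be my strongest source even with few small oligomers. If we spun at 100,000 g, I would favour Arctic-Swedish instead. I need to match plaque compactness to the spin. This pattern is not widely tested, so I will assay both lines at both forces before pooling anything.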